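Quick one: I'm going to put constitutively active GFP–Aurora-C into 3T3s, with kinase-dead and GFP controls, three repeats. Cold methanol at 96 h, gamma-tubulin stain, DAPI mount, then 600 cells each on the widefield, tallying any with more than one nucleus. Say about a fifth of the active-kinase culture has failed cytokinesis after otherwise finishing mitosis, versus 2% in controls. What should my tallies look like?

Let's start with what a failed cell looks like. It has separated its chromosomes and rebuilt two nuclei within one cytoplasm, so it meets our scoring rule. We then need to ask whether anything between the dish and the microscope removes or disguises it.

Cold methanol preserves nuclei and suits gamma-tubulin staining, but it also extracts soluble protein and can weaken GFP fluorescence. That could bias us if we selected only green cells, particularly in the free-GFP control. Here, though, our fifth refers to the whole culture and we are counting nuclei by DAPI, so dim GFP doesn't change the tally.

Fixation and washing can also dislodge loosely attached cells. Those are mainly rounded mitotic or dying cells, whereas binucleate 3T3s that have returned to interphase are generally large and well spread. To turn 20% into 10%, we would have to selectively lose more than half of them, which is unlikely.

Finally, methanol strips membrane lipids, and neither stain specifically outlines the cell, so in a crowded 96-hour culture we could mistake two neighbours for one binucleate cell, or the reverse. Diffuse cytoplasmic gamma-tubulin signal and a transmitted-light view usually resolve this in subconfluent 3T3s. A few ambiguous pairs might move us by a percentage point or two, but would hardly erase an eighteen-point gap.

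So we should expect about 120 of 600 cells with more than one nucleus for active Aurora-C, and about 12 of 600 for each control, a roughly tenfold difference. Counting variation alone would give roughly 100 to 140 versus 5 to 19 per repeat. Most positives should be binucleate, often with extra gamma-tubulin foci because they also kept both centrosomes.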